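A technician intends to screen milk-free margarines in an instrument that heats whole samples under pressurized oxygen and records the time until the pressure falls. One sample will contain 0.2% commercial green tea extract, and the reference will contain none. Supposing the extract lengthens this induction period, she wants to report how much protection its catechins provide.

1. What would crediting the whole gain to catechins get wrong? It would overlook acidity. A commercial tea extract at this level takes milk-free margarine's water from almost pH 8 to slightly over 4, whichever instrument follows the oxidation.

2. Can she calculate her sample's pH from its catechin content? No, catechins are too weakly acidic to explain such drops. She must measure her whole extract in the recipe's water at working strength, against that water alone.

3. Which reference should she use? She should adjust an extract-free margarine to the measured pH and report the extract's gain over that.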